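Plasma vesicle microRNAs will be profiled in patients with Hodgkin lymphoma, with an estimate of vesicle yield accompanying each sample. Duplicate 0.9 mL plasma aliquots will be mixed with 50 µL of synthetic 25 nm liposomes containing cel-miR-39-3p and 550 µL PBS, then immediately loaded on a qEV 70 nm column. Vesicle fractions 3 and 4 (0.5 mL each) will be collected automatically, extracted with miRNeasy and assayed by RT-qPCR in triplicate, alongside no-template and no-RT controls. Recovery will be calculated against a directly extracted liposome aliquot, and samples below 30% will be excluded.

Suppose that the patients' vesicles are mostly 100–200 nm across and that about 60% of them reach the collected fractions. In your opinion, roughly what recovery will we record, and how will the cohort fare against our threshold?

Let's follow one 25 nm liposome and one 150 nm patient vesicle. In the first seconds after mixing, our liposome picks up plasma proteins and meets lipoproteins. If these make it leak, plasma RNases will destroy its cargo, a loss that the directly extracted reference never suffers. We load immediately, though, so exposure lasts only minutes, and a reasonably stable liposome should enter the column mostly intact.

Over the next few minutes, the two particles part company. The vesicle is too large for most pores in the resin, so it travels between the beads and emerges early, reaching our fractions 60% of the time. The liposome is well below the column's roughly 70 nm cutoff. It keeps diffusing into pores and falls behind, much like the similarly sized LDL that this column is meant to deplete. When we finish collecting fraction 4, it is probably still in the column with its cel-miR-39.

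Could it grow enough to keep up? It would need to nearly triple its diameter, whereas a protein coat adds roughly 10–20 nm. Some liposomes may aggregate or stick to vesicles, and the 1.5 mL load will widen the bands, but we would need almost a third of the spike in that early 1 mL to pass. We are much more likely to catch only its leading edge. Extraction and qPCR will then faithfully report that small amount, with clean controls.

So we should expect to record a few percent recovery, as a rough estimate, and probably under 10%, although true vesicle recovery is 60%. Essentially the whole cohort would fail the 30% threshold despite having good preparations. Before using patient samples, we should switch to liposomes of about 100–200 nm, assay every fraction from spiked test plasma to confirm that they elute with the vesicles, and set the threshold from that run.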